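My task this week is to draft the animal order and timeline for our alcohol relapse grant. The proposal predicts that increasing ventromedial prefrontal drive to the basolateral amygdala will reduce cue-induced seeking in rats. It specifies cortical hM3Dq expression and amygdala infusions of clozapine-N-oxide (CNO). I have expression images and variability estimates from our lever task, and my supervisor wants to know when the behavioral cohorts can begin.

The whole schedule assumes that CNO will increase this input. Yet hM3Dq on these terminals can reduce evoked transmission, perhaps by a third, so we could pay for an activation experiment and partly inhibit the pathway. The evidence is narrow, results differ among labs, and slices do not establish what happens in vivo. I will make the main order conditional on our own check.

First, I will budget about six weeks for expression in two pilot groups, one with channelrhodopsin and hM3Dq and one with channelrhodopsin alone in the same projection.

Next, I will cut slices that exclude the prefrontal cell bodies and hold amygdala neurons at −70 mV in picrotoxin. I want submaximal excitatory currents near 100 pA, evoked every 30 seconds by paired light pulses separated by 50 ms. Although c-Fos staining would be cheaper, it cannot tell me about release.

Each recording needs five minutes of steady baseline before 10 μM CNO goes on. I will average the final five minutes, calculate 100 × (CNO − baseline)/baseline, and use a two-sided test because either direction matters.

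I will also divide the second amplitude by the first. If that ratio climbs while the first current falls, release has probably decreased. CNO should alter neither measure in controls. Comparing drug-free ratios between groups will address whether expression itself affects release, which remains only a possibility.

Then comes the decision. If transmission increases, I will order the cohort. If it falls or stays flat, we will consider optogenetic terminal stimulation or activating retrogradely targeted cell bodies. Either could recruit collaterals and needs its own validation, so I will reserve time for that.

Finally, the behavioral budget must cover receptor and control rats, each with CNO or vehicle, plus locomotion measurements, since altered movement could masquerade as reduced seeking. The start date stays provisional until the recordings are analyzed.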